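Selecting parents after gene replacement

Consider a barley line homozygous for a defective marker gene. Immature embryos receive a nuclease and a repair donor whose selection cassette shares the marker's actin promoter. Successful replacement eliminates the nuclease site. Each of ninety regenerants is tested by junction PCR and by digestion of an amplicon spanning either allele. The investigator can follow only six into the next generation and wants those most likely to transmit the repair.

The best prospects are junction-positive plants whose amplicons resist digestion entirely. Such plants probably underwent strong, early cutting, sometimes replacing one allele while end joining mutated the other. An oversized junction is acceptable, because true targeting can involve end joining at one end.

Half digestion with a correct junction is less promising than it appears. The shared promoter allows donor molecules to assemble that junction and integrate randomly. Chimerism and ectopic targeting give the same appearance.

In practice, map the primers against all transferred DNA, and measure cut signal over total signal beside a fully digested starting-line control. Rank junction-positive plants in the order uncut, half cut, then mostly or fully cut. Self the top six and genotype about twelve offspring each. Seek offspring with the junction, no original allele and a purely donor-derived spanning product, then examine both ends by blotting and long-range PCR.

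Few confirmed events support this order, and resistance can arise from end joining alone. Only the progeny establish whether a choice was right.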